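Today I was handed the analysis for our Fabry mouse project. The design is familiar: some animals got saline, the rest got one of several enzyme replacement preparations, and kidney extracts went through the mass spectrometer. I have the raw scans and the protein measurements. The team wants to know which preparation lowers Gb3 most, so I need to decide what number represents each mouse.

My instinct is to total everything, but kidney Gb3 with extra ceramide hydroxyls scarcely responds to enzyme. That constant background would make good and mediocre preparations look close.

I will therefore extract non-, mono- and di-hydroxylated species, scale them to internal standard and protein, and keep three sums per animal. The non-hydroxylated sum decides the comparison, through geometric mean ratios with confidence intervals. The other two get their own percent-of-saline columns, which let me confirm that they stayed put and show how much storage remains.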